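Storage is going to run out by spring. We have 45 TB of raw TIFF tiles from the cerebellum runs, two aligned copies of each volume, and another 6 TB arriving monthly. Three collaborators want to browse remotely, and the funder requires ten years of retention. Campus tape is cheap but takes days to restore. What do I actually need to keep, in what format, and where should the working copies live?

Keep the raw tiles on tape and one aligned copy of each volume online.

- Archive the raw data with lossless compression, bundled into files of roughly 100 to 500 GB with checksums. Keep two copies in separate locations. Noisy images compress poorly, so test before counting on savings.
- Keep metadata, alignment transforms, code with its software environment, and annotations on both tape and backed-up disk. Manual tracing is especially costly to replace.
- Convert the working copy to sharded, multiresolution Neuroglancer precomputed, or OME-Zarr if your analysis tools prefer it. JPEG often shrinks browsing copies five to tenfold, but keep volumes under active analysis lossless.
- Delete the second aligned copy once you have restored a volume from tape and regenerated its alignment. If annotations depend on it or you can't reproduce it, archive it first.

Put the working copies on a campus server or object store with authenticated HTTPS, so collaborators can browse through Neuroglancer or webKnossos. Use cloud hosting if campus can't allow outside access, but check download charges.

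At this rate you will have about 765 TB of raw data in ten years, before duplication, so get a tape quote now and confirm when the funder's clock starts. Sending each new run to tape automatically, then clearing its tiles after alignment checks, will slow disk growth most.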